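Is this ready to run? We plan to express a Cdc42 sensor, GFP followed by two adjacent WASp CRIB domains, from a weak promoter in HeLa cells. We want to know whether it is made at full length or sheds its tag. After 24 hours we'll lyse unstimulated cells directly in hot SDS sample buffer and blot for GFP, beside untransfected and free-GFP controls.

The repeated binding domain made me pause. Joining two copies can turn a faint side attraction into a firm attachment, so a probe settles somewhere without being signalled to. Tandem WASp CRIB does line the plasma membrane of resting HeLa cells, weak promoter or not, possibly by binding phosphoinositides. Yours may well do so.

To mislead you, though, that needs a measurement that depends on where the protein is, as when a bright rim is read as active Cdc42. You are asking about its size, and hot SDS dissolves the membrane and cytosolic pools into one sample. Both reach the gel.

Run it as written. Load the whole lysate, look for a band at the predicted mass of the fusion, and compare any smaller bands with your two control lanes.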